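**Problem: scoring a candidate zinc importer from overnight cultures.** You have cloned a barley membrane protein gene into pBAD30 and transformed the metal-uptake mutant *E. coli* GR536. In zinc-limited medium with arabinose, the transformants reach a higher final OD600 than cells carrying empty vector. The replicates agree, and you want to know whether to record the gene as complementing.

**Action:** Check the empty-vector culture first. GR536 harbours prophage ϕ80, and intact pBAD30 promotes lysis that even an irrelevant insert can reduce, mimicking rescue in every replicate.

Grow both transformants beside plasmid-free cells and cells carrying an inactive insert. Read OD600 every six minutes, plot it linearly, and look for dips below about 0.25. Spot diluted supernatants from that stage onto a phage-sensitive lawn to detect plaques. If only the empty-vector culture struggles, the rescue is probably false. Record complementation only if the barley gene beats lysis-checked controls specifically when zinc is scarce.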